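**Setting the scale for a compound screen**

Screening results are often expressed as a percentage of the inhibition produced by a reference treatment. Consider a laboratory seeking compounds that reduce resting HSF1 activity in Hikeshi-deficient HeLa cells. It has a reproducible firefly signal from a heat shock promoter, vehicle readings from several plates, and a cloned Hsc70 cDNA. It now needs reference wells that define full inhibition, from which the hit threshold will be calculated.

Most workers would transfect the Hsc70 as it is, but those wells are likely to outshine the vehicle wells and invert the scale. Lacking its carrier, the chaperone accumulates away from nuclear HSF1 and beside luciferase, which it may protect from inactivation.

Build the reference from Hsc70 fused to a classical nuclear localization signal. Choose a dose that lowers both light and DNAJB1 mRNA, then calculate percent inhibition as 100 × (vehicle − compound)/(vehicle − reference). Because evidence for the brightening is narrow, include unmodified Hsc70 on a pilot plate to check it.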